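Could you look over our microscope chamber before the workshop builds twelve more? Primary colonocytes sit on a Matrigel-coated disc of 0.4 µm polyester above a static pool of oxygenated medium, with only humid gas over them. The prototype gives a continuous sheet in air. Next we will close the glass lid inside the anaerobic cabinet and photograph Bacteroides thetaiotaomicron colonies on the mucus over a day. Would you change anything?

Replace the disc with 8 µm polyester carrying an anchored collagen I film about 5 µm thick. Your present support works in air, but anaerobic gas plus bacteria can strip away much of the sheet. Activate the new disc with plasma, aminosilane and glutaraldehyde, cast collagen on it, and dry it at 40 °C for five hours or longer. Rinse before adding Matrigel. Don't omit the collagen, or the monolayer won't close. Experience with this design is narrow, so run both discs through your whole experiment and map cell loss before ordering more chambers.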